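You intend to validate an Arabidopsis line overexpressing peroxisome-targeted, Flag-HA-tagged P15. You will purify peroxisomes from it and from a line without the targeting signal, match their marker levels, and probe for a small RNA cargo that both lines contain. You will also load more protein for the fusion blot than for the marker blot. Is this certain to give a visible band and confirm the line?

The usual check relies on the protein band alone, but this fusion can deliver RNA while being barely detectable in peroxisomes, even with anti-P15 and despite abundant expression. Your plan avoids that mistake, though it guarantees no positive result. Choose the heavier load with a loading series, and accept that the band may still be hard to see. The cargo comparison can show delivery without it. If both protein and RNA are undetectable, report import as unproven. If the RNA appears in peroxisomes only with the signal, keep the line.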